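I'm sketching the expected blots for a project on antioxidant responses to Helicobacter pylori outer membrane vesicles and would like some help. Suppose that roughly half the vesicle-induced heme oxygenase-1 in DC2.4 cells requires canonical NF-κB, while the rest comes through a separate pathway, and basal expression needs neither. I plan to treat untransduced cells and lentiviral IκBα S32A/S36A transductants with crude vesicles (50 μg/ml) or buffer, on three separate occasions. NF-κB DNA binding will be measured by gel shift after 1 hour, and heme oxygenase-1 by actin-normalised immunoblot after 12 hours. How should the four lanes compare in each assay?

The straightforward expectation is that the superrepressor nearly abolishes the induced gel shift but removes only half of the induced heme oxygenase-1. IκBα S32A/S36A cannot be phosphorylated at the sites that trigger its degradation, so it keeps canonical NF-κB in the cytoplasm while leaving your second pathway working.

Because your comparison cells are untransduced, you might wonder whether lentiviral exposure itself dampens the response. To mislead you, that effect would have to be large and persist until stimulation. Innate responses to vector particles generally subside within days, and established DC2.4 transductants should respond to a strong vesicle stimulus. Any modest dampening of NF-κB would also add little to the block imposed by a well-expressed superrepressor.

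The straightforward pattern therefore holds, and I would sketch these lanes.

| Cells and treatment | Gel shift, 1 hour | Heme oxygenase-1/actin, 12 hours |
|---|---|---|
| Untransduced, buffer | Faint | Basal |
| Untransduced, vesicles | Strong | Fully induced |
| Superrepressor, buffer | Faint or absent | Basal |
| Superrepressor, vesicles | Near background | Intermediate |

Halve the increase above baseline when drawing the last immunoblot lane. For illustration, if vesicles raise heme oxygenase-1 fivefold, the four lanes should read roughly 1, 5, 1 and 3, with even actin bands throughout.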